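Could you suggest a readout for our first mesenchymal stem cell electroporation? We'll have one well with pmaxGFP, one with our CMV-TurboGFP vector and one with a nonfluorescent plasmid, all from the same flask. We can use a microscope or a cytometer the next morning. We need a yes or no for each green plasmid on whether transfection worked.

Autofluorescence is the usual worry with these cells, but your nonfluorescent well will show you that background. What catches my eye is the use of two reporters, since a score with an extra contributor flatters whichever sample has more of it. In RNA sequencing, for instance, imbalance across many chromosomes, possibly from mixed samples, can exaggerate how strongly cells favour one X.

Here, pmaxGFP's protein gives brighter cells and more positives than its relative TurboGFP, so ranking the backbones would require identical reporters. But that error needs a ranking, and you want a separate yes or no for each plasmid. Clear fluorescence establishes expression whatever the other well does.

Use the plasmids as they are. Run the cells through the cytometer, set the gate on live cells from the nonfluorescent well, and take a clear population above it as a yes.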